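A histologist would naturally assume that flushing a brain's vessels removes only background. Yet in mouse cerebral malaria, flushed sections show little clotting at a stage when live imaging reveals moving clots. Loosely attached clots probably leave with the blood, so onset is dated too late.

A geneticist might equally trust a filter that keeps only DNA positions read successfully in nearly every genome. But positions that vary between individuals fail most often. The filter strips out real differences, and the population looks more uniform than it is.

In both cases, the chance of being retained is tied to the very thing under study.

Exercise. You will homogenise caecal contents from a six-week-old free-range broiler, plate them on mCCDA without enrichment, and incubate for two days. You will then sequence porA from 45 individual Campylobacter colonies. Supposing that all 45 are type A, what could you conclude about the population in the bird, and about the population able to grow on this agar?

Solution. Only growth that can be lifted individually is retained, and if types differ in that respect, the picks will exaggerate some and hide others. Individual colonies correspond to lodged clots and readable positions. The rest of the plate corresponds to what was flushed or filtered away. The error is towards false uniformity.

The analogies cannot say where types go missing. It is a particular fact about Campylobacter that missed types often grow on the same plate. Spreading growth may be responsible, but this is unproven.

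You can conclude only that A was detected among 45 colonies. It might represent just 20% or so of direct reads, and other abundant types cannot be excluded from either bird or agar. To learn the composition, freeze some homogenate and, after picking, sweep the whole plate. Amplify the porA short variable region from both, in triplicate with a high-fidelity polymerase, and sequence deeply. Use the homogenate's reads for the question about the bird, and the sweep's for the question about the agar.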